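A microbiologist would naturally assume that bacteria growing normally in fresh medium have left their starter culture behind. Yet sensitive Haemophilus influenzae strains from a low-heme starter can give erratic RNA in depleted medium while live counts still look healthy, probably because they arrive with small heme reserves.

A physiologist might expect as much of tissue in a dish. But angiotensin II lowers lipoprotein lipase mRNA in visceral fat taken from fed rats at midday, and appears inactive if the donors were fasted. In each case, conditions that have ended still shape the measurement.

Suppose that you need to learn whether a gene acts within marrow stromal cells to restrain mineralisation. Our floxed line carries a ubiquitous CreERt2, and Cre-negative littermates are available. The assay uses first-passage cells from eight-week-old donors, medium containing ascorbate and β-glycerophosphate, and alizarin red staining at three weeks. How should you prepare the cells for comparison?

Ask where the cells will have lived before plating, since a shared medium may not reset them. The donor corresponds to the starter flask or the fasted rat. Deleting the gene throughout that donor could alter hormones that prime stromal progenitors, and extra mineral would then be misread as an intrinsic effect. Better feeding or timing would not separate the two.

This is a suspicion for stromal cells, drawn from their marrow neighbours. Macrophages can form more osteoclasts after global deletion even when deletion in culture has no detectable effect. Do not claim an intrinsic role from such cultures alone. Use this procedure.

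1. Isolate cells from Cre-positive and Cre-negative mice that have never had tamoxifen.
2. Divide each preparation between vehicle and 4-hydroxytamoxifen. Pilot 300 nM for 72 hours, adjusting for deletion and viability.
3. Verify target loss by genomic qPCR or immunoblot, then begin differentiation.
4. Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells, and report the remainder with its confidence interval.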